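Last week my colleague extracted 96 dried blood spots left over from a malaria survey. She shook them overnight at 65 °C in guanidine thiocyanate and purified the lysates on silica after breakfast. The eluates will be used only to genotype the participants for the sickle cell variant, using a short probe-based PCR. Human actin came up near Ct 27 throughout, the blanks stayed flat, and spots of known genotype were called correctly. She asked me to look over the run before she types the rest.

Her extraction is suitable, and she should carry on. A long, hot guanidine lysis is a concern when the aim is to detect small amounts of Plasmodium DNA. The parasite signal can vanish while human DNA recovery holds up or improves, and the human control then lends false confidence to a negative result.

Here the target is the participants' own beta-globin gene. It sits in the same human genomic DNA as actin, so actin is a fair measure of whether she recovered what she needs. The fact that the cards came from a malaria survey has no bearing on that. Her correctly called reference spots also show that the eluates work in the final assay.

She should run the genotyping plates with no-template wells and controls for each genotype, call the samples that fall in clear clusters, and repeat any that are weak or ambiguous. There is no reason to re-extract, shorten the incubation or add a parasite control for this job. I have signed off the batch as it stands.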